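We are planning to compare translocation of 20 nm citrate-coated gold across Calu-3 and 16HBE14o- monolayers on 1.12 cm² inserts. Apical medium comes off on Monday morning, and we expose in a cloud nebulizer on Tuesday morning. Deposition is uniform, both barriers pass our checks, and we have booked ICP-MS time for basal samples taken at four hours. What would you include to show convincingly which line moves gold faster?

Your most valuable addition is about ten spare inserts per line. By Tuesday, the lines may carry severalfold different depths of surface liquid. Deeper liquid means more dilute gold and a longer route, which a lone four-hour sample could mistake for sluggish cells.

1. At exposure time, pipette the liquid from the spares without rinsing or prior barrier testing. Depth in µm equals 10 × µL / 1.12. Under about 10 µm, give an upper bound or image confocally.

2. Add the measured depth of nebulized liquid. Compare starting concentrations in µg/mL, calculated as 10 × ng/cm² / total depth.

3. Pilot doses, choosing a quantifiable one where the fraction crossing is dose-independent in both lines.

4. Straight after exposure, wash the undersides and change plates to remove stray aerosol.

5. At four and 24 hours, analyse two pooled apical rinses, cells, and basal medium separately. Compare their sum with empty-well deposition, allowing for losing roughly a quarter.

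Should the wetter line keep gold on top longer and then draw level, suspect its liquid. Evidence for this mechanism is limited, so equalize depths, recheck the barriers, and see whether the difference persists.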